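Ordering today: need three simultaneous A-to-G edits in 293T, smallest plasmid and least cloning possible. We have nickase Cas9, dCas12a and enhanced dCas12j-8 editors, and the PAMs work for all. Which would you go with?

I'd go with the enhanced dCas12j-8 editor and one U6-driven array of three guides. Its coding sequence is about 1.5 kb shorter than dCas12a's, and you need just one insert of roughly 175 bases plus cloning ends, and one cloning step.

Although Cas12j needs its RuvC site to process guides in vitro, the dead editor works about as well from a three-guide array in 293T cells as from single guides, so leave out tRNAs and ribozymes.

For today's order:

- Use three spacers of 18 to 20 nt, each preceded by the Cas12j-8 direct repeat, and end with a U6 terminator. Avoid runs of four Ts inside the array.
- Check that each target A lies around positions 4 to 10, counting from the PAM, and look for bystander As. A usable PAM doesn't guarantee a usable window.
- Order two or three oligo pairs with unique overhangs in the spacers, then phosphorylate, anneal and assemble in one Golden Gate reaction. Add oligos for the single guides so you can troubleshoot a weak site without reordering.

Start with about 500 ng of total DNA per well of a 24-well plate at 70% confluence, using 3:1 editor to guide by mass if they are separate. Sequence the amplicons after three to five days. If you need all three edits in one cell, sort for a transfection marker and genotype clones.

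Spacer sets may differ, so if a site is weak, compare the array with the single guides, alone and mixed, at equal total guide DNA. If only the array trails, try reordering the spacers or adding a final repeat or 3′ ribozyme.

Two things would change my choice:

- If your As fit the dCas12a window better (around positions 8 to 12), use that editor with its own repeats and 20 to 23 nt spacers. It also takes a plain array.
- If triple-edited clones matter most, use nickase Cas9 with three cotransfected guide plasmids. Nicking usually gives higher editing, and that advantage compounds across three sites. It's also my fallback if dCas12j-8 is weak, which is more likely if yours lacks a TadA-8e-class deaminase.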